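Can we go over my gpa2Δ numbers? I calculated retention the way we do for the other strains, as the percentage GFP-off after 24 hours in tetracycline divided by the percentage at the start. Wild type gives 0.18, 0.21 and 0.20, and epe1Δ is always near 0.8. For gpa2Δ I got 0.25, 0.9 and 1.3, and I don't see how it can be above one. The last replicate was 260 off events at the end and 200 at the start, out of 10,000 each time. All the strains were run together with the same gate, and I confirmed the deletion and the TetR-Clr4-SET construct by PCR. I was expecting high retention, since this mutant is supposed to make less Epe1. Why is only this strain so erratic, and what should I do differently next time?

The problem is your starting value. In that last replicate, only 2% of gpa2Δ cells were off before tetracycline and 2.6% afterwards, so there was almost no silenced population to retain. At that level, dead cells, debris and slight drift across the gate can dominate both counts, and their ratio can easily exceed one. Check the other two starting values, but I wouldn't report these ratios as retention.

The real question is why the strain isn't dark to begin with. I'd consider these causes in order:

1. The deletion itself impairs silencing. Losing Git3, the glucose receptor upstream of Gpa2, lowers Epe1 yet weakens this reporter's silencing before release, for unknown reasons. gpa2Δ probably does the same, so don't expect it to mimic epe1Δ. Suspect this if every isolate behaves alike, and follow up with a western blot for the fusion and H3K9me2 ChIP at the reporter.
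2. This isolate is faulty. PCR shows that the construct is present, but not that it works or that the tetO array is intact. Check the array's size, sequence the fusion, and test three independent isolates, ideally from a fresh cross to your working wild type. Grow them for several days without tetracycline.
3. The cells are silenced but miss the shared gate. Mutants in the cAMP pathway differ in size and physiology, which can shift their background fluorescence. Set the gate using gpa2Δ without GFP, grown alongside.

The quickest test is to overlay your existing gpa2Δ histograms from 0 and 24 hours with wild type. A bright peak that hardly moves means silencing was never established. A dim peak just outside the gate that brightens with tetracycline means a gating problem or partial silencing, which the GFP-free control will distinguish.

Next time, run cells before adding tetracycline and proceed only if they match silenced wild type, since dividing cannot correct for different starting chromatin. Keep cultures in log phase, add a viability dye, and record doublings, since slower growth inflates retention. If the baseline stays shifted, report an initial silencing defect and leave memory unresolved. To test for reduced Epe1, blot for the protein and use an ade6+ reporter just outside the mating-type boundary, where less Epe1 should increase silencing.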